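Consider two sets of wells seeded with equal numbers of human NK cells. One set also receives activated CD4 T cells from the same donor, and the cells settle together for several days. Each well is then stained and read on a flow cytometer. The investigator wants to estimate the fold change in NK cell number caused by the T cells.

Most people would count CD3−CD56+ events in each condition and divide. Suppose the true counts are N in co-culture and M alone. During contact, a fraction f of NK cells acquires enough T cell CD3 to cross the gate, and dim CD4 staining can appear too. The control has no source of either protein. The measured ratio is therefore (1 − f)N/M. If f were one third, a true 1.5-fold increase would vanish. The missing cells have touched T cells, so they probably received help as well.

Because f varies, no fixed correction works. Identity must rest on something established before contact. Label NK cells with CFSE in all conditions, disperse conjugates, and count live, single, dye-positive cells with NK markers. Without dye, use CD56 plus either NKp46 or CD16.

Acquired staining is weaker than native expression, so keep dim events and exclude those matching T cells in the same well. This recovers N, giving f = 1 − (strict count/inclusive count) for each donor. Evidence is limited, so verify by microscopy that dim events are single cells.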